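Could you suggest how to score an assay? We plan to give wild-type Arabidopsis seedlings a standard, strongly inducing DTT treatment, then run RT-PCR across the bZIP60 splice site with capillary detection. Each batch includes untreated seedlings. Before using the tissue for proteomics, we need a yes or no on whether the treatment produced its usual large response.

You'll be copying a tightly folded molecule and identifying the product by size alone. A reactive step can make an extra form that passes for the expected one. Crystallographers risk this when a kinase, meant to phosphorylate one motif, probably modifies a linker too, which then binds in the motif's place.

In your assay, unspliced template can give a small spliced-size peak, probably because of its double hairpin. That misleads when the real signal is comparably faint. You, however, are asking only whether a strong induction worked, and a trace of extra product can neither imitate that response nor hide it.

So score it the ordinary way. Run treated and untreated samples with equal RNA input and identical cycling, and accept batches whose spliced peak rises far above the untreated one. This decision needs no background correction.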